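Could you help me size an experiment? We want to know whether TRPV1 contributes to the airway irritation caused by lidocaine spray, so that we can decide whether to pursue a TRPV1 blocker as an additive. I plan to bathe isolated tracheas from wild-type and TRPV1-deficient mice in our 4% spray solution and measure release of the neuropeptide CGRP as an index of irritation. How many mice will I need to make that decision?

Settle the concentration before the sample size. Your spray contains well over 100 mM lidocaine. In mouse sciatic nerve, just 30 mM releases CGRP by a route requiring neither TRPV1 nor TRPA1, and wild-type release drops until even double knockouts resemble controls. At 10 mM, TRPV1 loss removes about nine-tenths of release. If the wild-type drop reflects a general effect of concentrated lidocaine on sensory fibres, your tracheas could show it too. More mice would not repair a comparison masked in this way.

Here is what I would do.

1. Make lidocaine hydrochloride solutions in synthetic interstitial fluid at pH 7.4, for example at 3, 10, 20 and 30 mM. The monohydrate gives 10 mM at 2.89 mg/mL. Include buffer alone. You need a series because trachea may have a different useful range from sciatic nerve.
2. Test both genotypes at every concentration. As a starting protocol, collect a five-minute baseline at 32°C, stimulate each trachea once for five minutes, and subtract the baseline.
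3. Plot the two curves. Be suspicious of doses where wild-type release declines or deficient tissue responds strongly. Add double knockouts if you can, since TRPV1-deficient tissue still has TRPA1.
4. Pick the concentration that separates the genotypes best. Use the variability there, and the smallest difference you care about, to calculate animal numbers.
5. Before testing an additive, include a known partial inhibition. Detecting a knockout does not establish that you can detect incomplete block.
6. Keep the spray as a separate arm, with its own vehicle control. TRPV1 dependence at a lower dose would not show that a blocker helps at full strength, and matching genotypes at full strength would not exclude a role as the spray becomes diluted.

Order mice for the concentration pilot now, and size the main study from its results.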